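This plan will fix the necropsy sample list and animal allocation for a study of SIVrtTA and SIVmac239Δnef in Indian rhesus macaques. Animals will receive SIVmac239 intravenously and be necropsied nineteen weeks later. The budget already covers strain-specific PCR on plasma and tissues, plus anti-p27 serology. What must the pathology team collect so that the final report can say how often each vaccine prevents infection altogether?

PCR and serology will determine protection from overt infection, but cannot show that infection never occurred. At this interval, lymph node CD8+ T cells respond to challenge-specific Nef even among animals those assays call completely protected. The likely cause is challenge virus that infects cells and is then suppressed or cleared. Sampling and analysis will therefore proceed as follows.

1. We will reserve vaccinated but unchallenged animals, matched for vaccine and time since vaccination. This allocation matters most, because background and cross-reactivity have not been excluded, and pre-challenge blood cannot replace their tissues. Naive and wild-type-infected controls will also be included.

2. We will collect viable mesenteric lymph node cells and spleen from every animal.

3. Node cells will be stimulated for 14 hours with peptides from the Nef region unique to the challenge virus, using 15-mers overlapping by 11 residues at 5 µg/ml. After staining for IFN-γ, TNF-α, IL-2 and IL-17, we will subtract medium-only background for each cytokine combination and count CD8+ responses above 0.01%. Viraemic animals also respond, so this will not separate complete from partial protection.

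4. Spleen will be stained with the wild-type Nef antibody KK77. Diffuse staining can occur in protected SIVrtTA vaccinees, although that evidence is anecdotal and unquantified. Protected SIVmac239Δnef vaccinees have spleens resembling uninfected tissue.

5. Both assays will be run blind. If unchallenged vaccinees react similarly in an assay, it will not be used to reclassify animals.

6. Signals confined to challenged animals will be reported as probable controlled or cleared infection. For otherwise protected animals with positive stains, we will first try a category between complete and partial protection. It is unsettled whether a T cell response alone warrants this, so those animals will keep their class, with the response reported.

The protocol will therefore add viable node cells, spleen and an unchallenged group for each vaccine before animals are allocated.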